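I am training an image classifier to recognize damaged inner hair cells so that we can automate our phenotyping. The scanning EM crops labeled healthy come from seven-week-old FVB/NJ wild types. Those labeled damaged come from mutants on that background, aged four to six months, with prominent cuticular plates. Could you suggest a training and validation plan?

Ordinarily you would train on these labels and test on held-out mice, but a model could pass that test simply by recognizing age. By about four months, wild-type FVB/NJ plates can be enlarged and bear a small knob, and by six they may spread over adjacent supporting cells. Your classifier could call all of these damaged.

Repair the training set first. Add wild types at every mutant age, keeping cochlear position and imaging angle consistent. Inspect them yourself, since the change has been described in only one colony and its onset is uncertain. Good hearing does not mean they will look young.

Then relabel the cells against those controls. For ambiguous appearances, examine radial sections from the opposite ears by transmission EM. Continuous, evenly dense plates support a normal reading, while fragmented or marginalized plates support pathology. This checks the animal rather than the individual crop, so retain an uncertain label wherever surfaces overlap.

Only then should you train, splitting the data by mouse. Report false positives in wild types at each age. If they climb with age, the model is probably still scoring normal aging.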